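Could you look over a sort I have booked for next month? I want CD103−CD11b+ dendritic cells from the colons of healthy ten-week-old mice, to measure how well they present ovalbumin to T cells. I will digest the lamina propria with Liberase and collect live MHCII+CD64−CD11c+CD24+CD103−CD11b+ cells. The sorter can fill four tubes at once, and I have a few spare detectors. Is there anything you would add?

Add CD14 and CD26 in separate channels, with a CD26 isotype control. Your gate contains macrophages that lack CD64, F4/80 and CD88, so excluding CD64 leaves them in your antigen presentation assay. Dumping CD14 would remove them, but it would also throw away a real dendritic cell (DC) subset.

Plot CD14 against CD26 within your final gate. The CD14−CD26+ cells are conventional DCs, the CD14+CD26+ cells are also DCs, and the CD14+CD26− cells are atypical macrophages. Collect three tubes and assay each population separately.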